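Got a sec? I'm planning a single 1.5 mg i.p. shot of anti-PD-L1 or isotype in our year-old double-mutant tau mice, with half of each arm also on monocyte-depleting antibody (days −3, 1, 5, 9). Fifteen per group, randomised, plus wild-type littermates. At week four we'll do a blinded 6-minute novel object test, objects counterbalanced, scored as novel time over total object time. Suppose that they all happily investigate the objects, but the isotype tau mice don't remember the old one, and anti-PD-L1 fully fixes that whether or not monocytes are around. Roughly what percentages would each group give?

Your score has a chance level of 50%, and mice that remember usually spend only about twice as long on the new object. With roughly 30 seconds of exploration, that means 20 seconds against 10, or 67%. Full rescue therefore means matching the wild types, well short of 100%.

Novelty does wear off during six minutes, so late exploration could dilute the preference. However, investigation is usually heaviest early on. Adding ten evenly split seconds to that example only lowers it to about 63%.

Monocytes also recover within days of the antibody clearing, so they should be back by week four. That limits any claim of independence to the early depletion window, but it doesn't change the scores under your assumption.

As rough estimates, expect about 50% in both isotype tau groups, with or without depletion, and about 65–70% in both anti-PD-L1 groups and the wild types. With individual standard deviations of around 10 points, fifteen mice give a standard error near 2.5 points, so that gap should be clear, while differences of a few points between rescued groups would be noise.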